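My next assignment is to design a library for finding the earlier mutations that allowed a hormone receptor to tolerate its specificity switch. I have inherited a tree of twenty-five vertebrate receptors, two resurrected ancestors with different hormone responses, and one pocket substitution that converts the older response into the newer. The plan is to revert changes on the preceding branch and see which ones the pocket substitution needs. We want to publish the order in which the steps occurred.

Everything I would call "earlier" is measured against that pocket substitution, and nobody has verified its date. Twenty-five receptors could make repeated later gains look like one ancestral change. The conversion assay would still succeed, and my library would reveal real interactions along a path evolution never took.

So the library order waits while I expand the alignment. I need all usable genomic and transcriptomic homologs, particularly early splits inside each descendant group, plus nearby outgroups. From these I will re-infer the tree and ancestors and relist the changes on both branches. I will check the site's support at each node, tally its origins, look for intermediates if its codon change takes several steps, and see whether progressively larger subsets agree on placement.

If one origin holds on the expected branch, I will confirm the effect in the updated ancestor and an alternative reconstruction, then proceed. If it moves into younger clades, I must first test the branch's revised candidates, including combinations, and design around whichever explains the switch. Unchanged ancestral hormone responses would not rescue the old order.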